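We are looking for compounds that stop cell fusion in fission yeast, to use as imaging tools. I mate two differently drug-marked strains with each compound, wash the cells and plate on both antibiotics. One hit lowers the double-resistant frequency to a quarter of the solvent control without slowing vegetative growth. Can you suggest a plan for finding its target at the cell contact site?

Establish that it acts there before hunting for a target. Your readout multiplies fusion by the chance of producing growing descendants, which here can also involve meiosis and spore germination. Sharing both markers is insufficient. Even *Cryptococcus deneoformans*, which can form dikaryons but often joins its nuclei early, loses roughly two thirds to three quarters of its colonies when one parent lacks KAR5, with cell fusion intact.

1. Run treated and solvent crosses together. Divide double-resistant counts by nonselective counts, correcting for dilution. The treated frequency over the solvent frequency is R.
2. Most importantly, express a cytoplasmic fluorescent protein in one parent and score its spread in about 100 pairs per condition, before sporulation. The treated fused fraction over the solvent fraction is F.
3. Pursue the contact site if F is low. If F is normal and pairing is unchanged, R/F roughly measures success after fusion, so inspect nuclei using two parental colors.

The cryptococcal ratio may not transfer to your yeast. Follow individual zygotes to verify any inferred loss.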